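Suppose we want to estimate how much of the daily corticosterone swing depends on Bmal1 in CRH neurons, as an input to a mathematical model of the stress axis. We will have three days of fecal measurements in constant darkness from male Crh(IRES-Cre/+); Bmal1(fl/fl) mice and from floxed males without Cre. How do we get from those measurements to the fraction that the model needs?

Let A be the mean of individual mice's daily amplitudes, since averaging the traces first confuses scattered peaks with flat rhythms. The fraction lost is F = 1 − A(mutant)/A(control).

F reflects dependence on Bmal1 only if the mutants lack the protein. One Crh-IRES-Cre copy leaves BMAL1 in paraventricular CRH neurons of floxed males, so F can approach zero even though the gene matters. Two copies remove it and give an F of roughly one half. Results differ between labs, so the numerator needs checking first. Genotype both Crh alleles, co-stain CRH and BMAL1 in floxed males with zero, one and two copies, all perfused at one circadian time, and count the CRH neurons retaining BMAL1.

The denominator must then carry the same Cre dose, because a homozygous knock-in might have effects of its own.

Keep your heterozygotes if they delete well. If only two copies work, calculate F from Crh(Cre/Cre); Bmal1(fl/fl) mice and unfloxed Crh(Cre/Cre) controls. If those controls are abnormal, or neither dose deletes, change the deletion strategy before fitting the model.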